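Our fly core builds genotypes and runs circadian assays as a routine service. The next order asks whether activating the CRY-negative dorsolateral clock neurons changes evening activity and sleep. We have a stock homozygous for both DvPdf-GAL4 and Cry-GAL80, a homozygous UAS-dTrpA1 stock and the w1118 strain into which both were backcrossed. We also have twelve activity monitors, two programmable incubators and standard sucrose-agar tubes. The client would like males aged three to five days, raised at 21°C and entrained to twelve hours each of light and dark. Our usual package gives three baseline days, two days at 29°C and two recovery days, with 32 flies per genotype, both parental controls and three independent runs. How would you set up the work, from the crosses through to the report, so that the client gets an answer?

Your standard package suits this question, and the stocks give you all three genotypes in one generation. Warming does more than open dTrpA1, since it also shifts evening activity, redistributes sleep and can reset the clock. Both parental controls experience the same step, however, so the answer lies in how the experimental flies' change differs from theirs. Rearing at 21°C should keep the channel largely closed, backcrossing limits background effects, and sucrose-agar should last the week with normal humidity.

The less certain part is which cells you activate. DvPdf-GAL4 also drives in the PDF neurons and CRY-positive evening cells, and you rely on Cry-GAL80 to suppress it there. The progeny carry only one copy of the repressor, and incomplete suppression could let those cells produce a convincing evening phenotype. Neither parental control would expose that, because neither combines driver and effector. Suppression may well be adequate, but nothing you describe establishes it.

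I would cross UAS-dTrpA1 virgins to driver males, with w1118 virgins crossed to driver males and UAS-dTrpA1 virgins to w1118 males as controls, assuming autosomal insertions. Alongside these, cross the driver to UAS-GFP and stain about ten male brains for GFP, PDF and CRY after the same warming, keeping the flies dark beforehand so that CRY accumulates. Expect roughly three CRY-negative dorsolateral cells per hemisphere, and resolve any labeling of other clock cells before attributing an effect. Run your usual schedule on three independent sets of crosses, using three monitors per run with genotypes intermixed and temperature changes at lights-on. Report activity profiles, activity in the three hours before lights-off, and day and night sleep as changes from each fly's baseline, accounting for run. Call an effect only if it differs from both controls in the same direction, and give the client the recovery data and brain images with it.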